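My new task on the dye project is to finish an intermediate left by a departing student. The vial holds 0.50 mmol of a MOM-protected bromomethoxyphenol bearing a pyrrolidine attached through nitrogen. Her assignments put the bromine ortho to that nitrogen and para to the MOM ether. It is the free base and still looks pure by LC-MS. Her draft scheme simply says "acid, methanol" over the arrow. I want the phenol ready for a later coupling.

I should generate HBr from acetyl bromide in methanol and isolate the hydrobromide. With these donors, acid can probably pull bromine off the ring reversibly. Ordinary methanolic HCl could then give both debrominated and chlorinated material, whereas bromide releases Br₂, which can put the right halogen back.

For the whole vial, I need 5 mL of dry methanol at −60 °C and 0.15 mL of acetyl bromide, added slowly because of the exotherm. I will stir cold for half an hour, allow about 12 hours at room temperature, verify conversion, and strip the solvent under vacuum without a water wash. No chloride source or electron-rich scavenger goes into the flask.

NMR splitting will not distinguish the chloro compound, so I need crude LC-MS. Relative to the ⁷⁹Br product ion, minus 44 with a 3:1 pair means chlorination, and minus 78 without a halogen pattern means debromination. Halide analysis will establish the salt's formula weight.

Since there is little precedent, I will try a tenth of the material first.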